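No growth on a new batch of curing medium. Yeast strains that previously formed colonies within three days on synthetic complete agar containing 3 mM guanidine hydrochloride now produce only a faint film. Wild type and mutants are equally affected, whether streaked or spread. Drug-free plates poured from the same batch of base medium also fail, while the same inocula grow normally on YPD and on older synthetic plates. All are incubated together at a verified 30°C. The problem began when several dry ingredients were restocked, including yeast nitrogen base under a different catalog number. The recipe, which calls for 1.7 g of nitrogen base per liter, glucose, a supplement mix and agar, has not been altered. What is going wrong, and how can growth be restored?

The new medium most likely lacks a nitrogen source. Yeast nitrogen base is used at 1.7 g per liter only when it is the formulation without ammonium sulfate, and your recipe lists no separate ammonium sulfate. The version containing it is used at 6.7 g per liter, so weighing out 1.7 g of that instead gives only a quarter of the intended vitamins, salts and nitrogen. Since the drug-free plates also fail, guanidine is not responsible.

Compare the old and new labels. If the new base has no ammonium sulfate, add 5 g per liter. If it includes ammonium sulfate, use 6.7 g per liter. Check also that it is not a specialty version lacking vitamins, phosphate or other salts, which would need supplementing or replacing.

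To confirm, pour small drug-free batches of the current and corrected recipes, and streak wild type on both alongside an older plate. You should know in two to three days.

If the correction fails, check that the supplement mix covers your strains' auxotrophies, since a dropout mix is easily ordered by mistake. Then replace the restocked ingredients one at a time with old or borrowed stock. Once growth returns, add the 3 mM guanidine back and check curing with a known prion strain. Repeat any curing attempted on the bad plates, because it depends on cell division.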